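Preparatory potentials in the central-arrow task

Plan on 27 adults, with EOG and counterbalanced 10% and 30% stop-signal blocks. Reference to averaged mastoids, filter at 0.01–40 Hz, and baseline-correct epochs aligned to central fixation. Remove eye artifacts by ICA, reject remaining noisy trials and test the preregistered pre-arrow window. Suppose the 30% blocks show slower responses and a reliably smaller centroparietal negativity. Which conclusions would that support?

The result would support two conclusions: people respond more cautiously when stopping is more likely, and their preparatory brain activity changes before the arrow appears. The smaller centroparietal negativity is consistent with reduced readiness to respond, as expected with proactive control.

Slower responses show that participants adjusted to the stop probability. Because the EEG window precedes the arrow, the difference arises before that trial's response or any stop signal. Counterbalancing protects against practice and fatigue, and preregistration rules out choosing a favourable window afterwards.

Could ICA have created the difference by removing brain signal along with eye activity? It can remove a little, but ocular components are large, distinctive and mainly frontal, and the EOG helps to identify them. With the usual single decomposition per participant, the same spatial correction applies to both block types. Any neural activity lost is therefore removed in the same way from each, which would tend to shrink a real difference slightly. Creating one would require substantially different eye activity between blocks, together with a correction error large enough to appear at centroparietal sites, where ocular signals are weak. Nothing here suggests that combination, so the reading stands.

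The finding can be reported as proactive slowing accompanied by a reduced anticipatory negativity under higher stop probability, with the mean within-participant differences in reaction time and amplitude and their confidence intervals.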